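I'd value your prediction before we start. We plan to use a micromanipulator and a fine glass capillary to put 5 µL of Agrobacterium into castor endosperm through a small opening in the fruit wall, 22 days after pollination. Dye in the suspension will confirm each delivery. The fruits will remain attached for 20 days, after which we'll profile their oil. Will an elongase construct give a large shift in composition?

A blocked capillary is what most people would fear, but the dye will reveal any failed delivery.

The larger uncertainty is that you are invading a tissue early in its growth and measuring it long afterwards. Such tissue can tolerate the procedure at first and die later, possibly because it was disturbed while dividing. A finer instrument reduces the wound, but leaves the age unchanged. So although your construct would be in place before oil accumulates, you may have no endosperm in which to see a shift.

With an ordinary fine needle and about 300 µL, castor seeds injected at 20–30 days nearly all abort within 20 days. Nobody can promise that your gentler method will rescue them, as that is untested. The better-supported choice is about 40 days, when oil synthesis runs fastest. Even then, an elongase may give only a small shift that is gone by 20 days, possibly for lack of substrate, so sample at 5 and 10 days too, and plan on losing 50–60% of fruits, which happens with a needle even at an optical density of 0.2 and with a second hole for venting.

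Put your main batch at 40 days and try a few fruits at 22. Move earlier only if enough of those are alive and expressing after all 20 days.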